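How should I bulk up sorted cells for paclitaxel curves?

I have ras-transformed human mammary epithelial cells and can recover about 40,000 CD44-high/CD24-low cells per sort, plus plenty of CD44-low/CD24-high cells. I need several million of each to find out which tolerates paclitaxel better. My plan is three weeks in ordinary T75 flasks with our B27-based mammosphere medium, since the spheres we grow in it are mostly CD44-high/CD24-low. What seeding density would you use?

Spheres become rich in stem-like cells largely because the other cells die, so that enrichment is no evidence that the medium holds cells in one state. Once attached in it, your stem-like cells can generate epithelial CD44-low/CD24-high cells within a fortnight, while your non-stem flask is likely to die. You would be dosing a mixture with nothing to compare it against.

Keep the T75s, but use DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Both phenotypes can last about a month in this. Start above 99.5% purity and choose densities from each fraction's observed growth, as there is no established optimum.

Stain for CD44 and CD24 every week and on dosing day, gating against the parental line. If epithelial islands appear or CD24 climbs, check the medium before sorting again. Do run those stains, because the evidence is limited and not every lab sees the same behaviour.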